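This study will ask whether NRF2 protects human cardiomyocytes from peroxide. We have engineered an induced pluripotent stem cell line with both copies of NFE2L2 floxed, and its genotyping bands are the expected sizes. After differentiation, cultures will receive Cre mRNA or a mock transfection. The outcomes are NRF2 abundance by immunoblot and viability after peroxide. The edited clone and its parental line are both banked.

The primary analysis will wait until the clone is shown to express NRF2 normally. Mock transfection cannot reveal damage from the insertion, which both arms share and which would shrink their difference. The precedent, so far from a single mouse colony, is Atf4 allele MGI:4360510, whose loxP cassette spoils the first splice donor and makes it null before Cre arrives.

We will first sequence every insertion junction and follow up doubtful splice sites by RT-PCR. Because resting cells rapidly degrade NRF2, we will stabilize it with MG132 in parental and Cre-free floxed cardiomyocytes. Accumulation of ubiquitinated proteins will verify the treatment.

Retained expression will be the treated floxed signal divided by the treated parental signal, each background-subtracted and normalized to total protein. Independent parental differentiations will define normal variation.

A value near one, with normal cell behavior and protein loss after Cre, permits the two-arm analysis. A partial value adds parental controls to every experiment. A value near zero disqualifies the clone for conditional work. Blank parental lanes mean the assay needs repair.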